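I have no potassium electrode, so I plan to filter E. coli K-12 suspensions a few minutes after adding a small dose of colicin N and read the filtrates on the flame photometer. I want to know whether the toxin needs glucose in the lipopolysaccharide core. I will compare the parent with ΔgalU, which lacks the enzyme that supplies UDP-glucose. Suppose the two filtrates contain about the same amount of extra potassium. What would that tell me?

It would not tell me that the glucose is dispensable. My photometer measures the same efflux as an electrode, and in brief, low-dose exposures ΔgalU responds nearly as strongly as wild type. The transferase mutants ΔwaaG and ΔwaaF do not respond. I was treating loss of the sugar supply as if it guaranteed loss of the attached sugar.

Perhaps ΔgalU retains enough glucose-bearing lipopolysaccharide, or perhaps ΔwaaG loses something extra, such as core phosphates or OmpF. Two filtrates cannot distinguish these.

So I need ΔwaaG, the matching glucose transferase mutant, and ΔwaaF, the better negative control because it also resists the toxin in growth tests. I will filter all four strains, treated and untreated, at my chosen dose and sampling time. If ΔgalU releases extra potassium and ΔwaaG does not, I will drop ΔgalU as a control and run a lipopolysaccharide gel. Full-core bands would support leakiness, though missing bands would not exclude it.

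My negative control will be ΔwaaF, once its treated and untreated filtrates agree while the parent responds.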